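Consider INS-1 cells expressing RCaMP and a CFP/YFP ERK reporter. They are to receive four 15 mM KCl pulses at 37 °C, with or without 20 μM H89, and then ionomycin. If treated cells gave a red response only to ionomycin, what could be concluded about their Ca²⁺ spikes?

The treatment may shrink the signal, while the positive control tests only an enormous one. A detector can pass such a test and still miss small events, so that "reduced" reads as "abolished".

Here ionomycin floods the cell, whereas H89 may leave only modest Ca²⁺ entry. Surviving ERK activity could then be wrongly called independent of spikes. In KCl-pulsed MIN6 cells, RCaMP can stay flat under H89 although spikes persist, probably because its Kd, near 1 μM in early versions, is too high. For INS-1 cells this is a suspicion, but it leaves the question open.

To settle it, co-express RCaMP with YC-Nano50 (Kd about 50 nM) in sister dishes, omitting the ERK reporter, which uses the same colours. Apply identical pulses with and without H89, and confirm that both indicators follow every control pulse. Score spikes from YC-Nano50, counting reversible, pulse-locked rises that exceed those from buffer-only exchanges.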